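Dear student,

When two routes produce one result, closing either can seem to do nothing. Mouse blood stem cells tolerate certain inhibitors of interferon signalling in albumin medium, but expand poorly with them in a low-inflammation medium. Possibly, cytokines in the first replace the missing signal.

Or consider annexin A2, a surface protein that two enzymes cut at nearly the same place. Block one on cultured cells and the other still yields a similar fragment, so the blocked enzyme appears idle.

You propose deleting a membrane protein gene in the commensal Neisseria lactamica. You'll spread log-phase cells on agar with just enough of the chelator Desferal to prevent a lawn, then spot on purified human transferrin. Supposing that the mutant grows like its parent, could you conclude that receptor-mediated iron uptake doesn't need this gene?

Your patches won't disclose which route fed them, and a backup would hide the loss. Iron released from transferrin could act like those cytokines or that second enzyme, leading you to dismiss a necessary gene.

For your species this is only a suspicion. But Moraxella catarrhalis lacking its essential receptor, TbpA, grows normally on transferrin at a lawn-suppressing 20 µg/ml, probably that way. Make your own receptor-null strain and titrate Desferal, starting with 10–50 µg/ml. Usable plates should stop that strain while the parent grows strongly. Test your deletion at the lowest and highest such levels, since severe chelation can make an accessory gene look essential.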